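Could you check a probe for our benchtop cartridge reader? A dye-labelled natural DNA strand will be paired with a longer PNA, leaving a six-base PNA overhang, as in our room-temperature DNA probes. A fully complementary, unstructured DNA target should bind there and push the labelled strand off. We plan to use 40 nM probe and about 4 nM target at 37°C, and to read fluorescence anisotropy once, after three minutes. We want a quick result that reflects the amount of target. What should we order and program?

Anisotropy falls as targets bind the overhang, or toehold, and free the labelled strand, so an early reading reflects speed as well as amount. All-DNA displacement at room temperature reaches full speed near six toehold bases. With a PNA–DNA duplex at 37°C, in the unstructured sequence family characterised, the rate keeps climbing through ten bases and even then only approaches 10⁵ M⁻¹s⁻¹. The strength of the PNA–DNA pairs and the warmth probably each contribute. Your three-minute reading risks reporting an unfinished reaction as scarce target.

Order a ten-base overhang. With probe in excess, 90% of the target reacts in 2.3/(kC), where k is the rate constant and C is the probe concentration. At 40 nM, provisionally allow 10 to 32 minutes, corresponding to 10⁵ and 3 × 10⁴ M⁻¹s⁻¹.

In your cartridge buffer, run targets pairing with six, eight and ten overhang bases beside a no-target control, for at least an hour and until each trace flattens. Keep ten unless a shorter pairing is as fast, and program the reading from the measured time to 90% of the final change.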